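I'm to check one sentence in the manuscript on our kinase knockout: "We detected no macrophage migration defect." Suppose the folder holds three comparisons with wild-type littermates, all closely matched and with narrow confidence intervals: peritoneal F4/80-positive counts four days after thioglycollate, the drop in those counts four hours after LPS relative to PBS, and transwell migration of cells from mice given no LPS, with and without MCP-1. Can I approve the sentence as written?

I would object if the claim rested on the day-4 count alone. HO-1+/− mice look normal by that measure, although their macrophages migrate less in transwells and their counts show no clear fall after LPS.

Here, though, the two things I would request are already in the folder. The drop after LPS matches wild type, and so does the movement of unexposed cells across a filter. The intervals are narrow enough to make that agreement meaningful, and the sentence claims only that no defect was detected. I'll approve it unchanged.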